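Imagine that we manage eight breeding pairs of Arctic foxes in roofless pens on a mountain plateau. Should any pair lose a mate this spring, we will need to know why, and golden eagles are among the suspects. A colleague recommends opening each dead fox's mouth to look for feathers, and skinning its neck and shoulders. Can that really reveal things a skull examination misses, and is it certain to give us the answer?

To the first question, yes. Some captive Arctic foxes killed by golden eagles have punctures across the back of the neck and shoulders and none in the skull. Some have feathers in the mouth, even with little body left.

Certainty is another matter. Nobody knows how often this examination gets it right, and a stripped carcass can lack talon marks. Feathers merely give you something to follow up, since feeding birds might deposit them.

So for our pairs, we open every mouth, skin every neck and both shoulders, and judge by wounds, tracks and cameras.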